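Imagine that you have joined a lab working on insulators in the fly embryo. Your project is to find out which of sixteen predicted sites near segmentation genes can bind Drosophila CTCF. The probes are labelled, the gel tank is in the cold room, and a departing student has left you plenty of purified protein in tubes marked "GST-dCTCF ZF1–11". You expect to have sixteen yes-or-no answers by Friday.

An experienced eye stops at "ZF1–11". Those tubes hold just the zinc fingers, and the fingers can leave a site unshifted even though complete CTCF binds it. We are not sure whether other residues help or the fragment simply folds badly. Either way, every "no" you collect on Friday will really mean "I don't know".

So take the time to make full-length GST-CTCF. You may worry that bacteria cannot manage a 120 kDa fusion, but E. coli supplies enough active protein. Confirm that yours is in one piece, begin with 0.2 micrograms per reaction, and run a cold 3.5% native gel. Give lanes to GST alone, a proven site and an irrelevant probe.

When may you say no? You may say it when a full-length titration moves the proven site and never moves your candidate. What if the whole protein shifts a probe and the inherited protein does not? With clean controls, believe the whole protein. And remember that to learn whether embryos actually have CTCF at that site, you still need chromatin immunoprecipitation.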